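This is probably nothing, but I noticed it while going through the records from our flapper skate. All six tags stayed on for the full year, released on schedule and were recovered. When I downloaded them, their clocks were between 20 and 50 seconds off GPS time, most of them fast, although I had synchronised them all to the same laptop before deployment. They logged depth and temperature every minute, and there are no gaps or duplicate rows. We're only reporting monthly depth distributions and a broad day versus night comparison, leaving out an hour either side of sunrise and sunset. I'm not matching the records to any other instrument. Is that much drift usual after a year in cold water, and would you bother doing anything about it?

Yes, that's normal, and I wouldn't correct it. Between 20 and 50 seconds in a year is about 0.6 to 1.6 parts per million, which is very good for quartz clocks in cold water. Most being fast could reflect similar crystals or a small offset in the laptop's clock.

Your worst error is less than one sampling interval and tiny beside the hour you exclude around sunrise and sunset, so it won't affect either analysis. Keep the offsets with the metadata, use UTC for both the records and the sun times, and add a line to the methods: "Tag clocks differed from GPS time by no more than 50 seconds at recovery, and no correction was applied."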